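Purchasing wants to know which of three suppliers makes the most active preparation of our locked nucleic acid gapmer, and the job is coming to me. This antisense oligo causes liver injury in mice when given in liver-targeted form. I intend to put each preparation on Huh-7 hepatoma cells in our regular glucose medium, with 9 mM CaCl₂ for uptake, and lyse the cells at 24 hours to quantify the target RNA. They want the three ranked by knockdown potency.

The liver injury makes me pause over the medium. In Huh-7 cells dosed this way, one gapmer with that kind of mouse toxicity causes markedly less cell death on glucose than on galactose. At 2 µM its toxicity emerges at around two days, with cell loss by three. If I were comparing how harmful these preparations are, the sugar would matter.

But I am ranking RNA knockdown at 24 hours, and ordinary calcium-enriched glucose medium serves that purpose in Huh-7 cells. The plan stands, and these are the steps.

1. I'll measure each stock by absorbance at 260 nm, using the same extinction coefficient. This deserves the most care, because a concentration error would pass straight into the potency ranking.

2. I'll seed cells evenly the day before dosing, with all three suppliers represented on every plate.

3. I'll make eight threefold dilutions of each preparation, starting at 2 µM, in glucose medium with 9 mM CaCl₂. Each dose gets triplicate wells, as do the untreated and non-targeting oligo controls.

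4. At 24 hours I'll extract RNA and run quantitative RT-PCR for the target and a stable reference gene.

5. I'll subtract the reference threshold cycle from the target threshold cycle to get ΔCt, then subtract the untreated mean ΔCt to get ΔΔCt. The fraction of RNA remaining is 2^(−ΔΔCt).

6. I'll fit a four-parameter logistic curve against log concentration and take the concentration that leaves half the RNA.

7. I'll do this on three separate days and compare the log potencies, matched by day.

Purchasing will get the suppliers in order of geometric mean potency, with confidence intervals. If the differences are within day-to-day scatter, I'll call it a tie and recommend the cheapest.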